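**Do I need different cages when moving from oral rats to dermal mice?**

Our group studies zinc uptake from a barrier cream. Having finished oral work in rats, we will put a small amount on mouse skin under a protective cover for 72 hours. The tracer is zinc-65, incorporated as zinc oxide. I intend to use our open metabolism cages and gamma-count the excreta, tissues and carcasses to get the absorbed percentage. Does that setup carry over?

Yes, it does. A change of species or route calls for sealed chambers and breath traps when the tracer could be exhaled. Carbon-14 is the usual worry, since mice may convert it to CO₂ even when rats hardly do. Your tracer is zinc-65, which the body does not turn into a gas, so traps would add nothing.

Go ahead with open cages. Total the urine, cage rinse, feces, gut contents, tissues and remaining carcass, correct for decay, and divide by applied activity. Report washed dose-site skin separately and check overall recovery as usual.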